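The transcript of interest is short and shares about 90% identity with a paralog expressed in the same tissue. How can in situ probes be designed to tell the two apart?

Target the most divergent regions with a few selective probes instead of tiling the whole transcript. Align both transcripts including their UTRs, since the 3' UTR often differs much more than the coding sequence, and check that the chosen region is expressed in your tissue.

For split-initiator HCR, each pair covers about 52 bases, so 90% identity leaves only about five mismatches per pair, which may not discriminate. Choose sites with indels or clustered differences, ideally five or more mismatches within at least one 25-base arm, since signal requires both arms to bind. Five good pairs can suffice for an abundant transcript. If cross-reaction persists, raise formamide by 5 to 10 percentage points, accepting some signal loss.

If there are too few sites or expression is low, use BaseScope, which needs only one to three probe pairs. When only isolated bases differ, padlock probes with rolling-circle amplification are better. Put the difference at the ligation junction and expect lower detection efficiency.

Whichever you choose, label the paralog in a second color at the corresponding sites, so that each probe set competes for its own target. Validate on cells expressing each gene separately, or on knockout tissue, because overlap in your sample could be either coexpression or cross-hybridization.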